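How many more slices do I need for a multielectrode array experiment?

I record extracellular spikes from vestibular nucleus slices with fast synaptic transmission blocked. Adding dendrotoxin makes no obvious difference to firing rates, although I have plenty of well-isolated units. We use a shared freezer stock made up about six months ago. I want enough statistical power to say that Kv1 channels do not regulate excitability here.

No number of slices will settle this until you know that the stock works. Correctly made, frozen dendrotoxin may lose activity within weeks, and all your units would then underestimate the channels' role together.

Repeat with a freshly dissolved vial, or pass the shared batch through your array's perfusion system onto something known to respond. Large cerebellar nuclear neurons should fire about 15 to 20 percent faster. A working leftover supports your existing data, whereas a dead one leaves them uninterpretable, because you cannot tell when it failed. In future, date the stock and aim to use it within four weeks. That figure is not an established shelf life, so give a concurrent control priority.

Your array also cannot measure voltage threshold, which active toxin may lower by as little as 1.5 to 4 mV. For a claim about excitability, patch some cells and compare spikes after matching interspike voltage with steady current, since depolarization can disguise that shift. Report a negligible contribution only when verified toxin gives confidence intervals that rule out effects you would care about.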